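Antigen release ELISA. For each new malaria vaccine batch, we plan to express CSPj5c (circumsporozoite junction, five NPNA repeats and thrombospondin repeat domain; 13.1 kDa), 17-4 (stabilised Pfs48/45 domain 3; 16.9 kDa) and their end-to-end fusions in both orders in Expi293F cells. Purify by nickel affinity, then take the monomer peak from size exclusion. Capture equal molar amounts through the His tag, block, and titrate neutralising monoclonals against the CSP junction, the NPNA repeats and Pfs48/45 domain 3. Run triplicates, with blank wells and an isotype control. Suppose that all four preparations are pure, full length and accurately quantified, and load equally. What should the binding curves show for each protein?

Let's draw the four proteins and mark the epitopes. CSPj5c carries the junction and the NPNA repeats, 17-4 carries Pfs48/45 domain 3, and each fusion carries all three. The CSP epitopes are short, largely linear sequences, and five NPNA units are enough for typical repeat antibodies. The domain 3 epitope depends on a folded, disulphide-bonded surface.

Could expression in human cells spoil that surface, through misfolding or added glycans? We would need much of the protein to be misfolded, or a glycan placed over the neutralising epitope, to lose binding. Secretion from Expi293F cells supports disulphide formation, the domain is stabilised, and we are selecting monomer. The known neutralising face is also compatible with mammalian expression, so wholesale loss is unlikely.

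Could fusion order or capture hide an epitope? A neighbouring domain or the plate would have to block it on most molecules. Here the junction and repeats are flexible, and His capture avoids the distortion of direct adsorption to plastic. We might see a modest shift between the two orders, but we have little reason to expect a flat curve.

So CSPj5c should give saturating, sigmoidal curves against log antibody concentration with the junction and NPNA antibodies, and background with the domain 3 antibody. For 17-4 we expect the reverse, with only the domain 3 antibody binding. Both fusions, each about 30 kDa before any glycans, should bind all three. With equal molar loading, each antibody should give a broadly similar midpoint and plateau on the fusions and on the matching single antigen. Different antibodies needn't match one another, since their affinities and numbers of binding sites differ. Blanks and the isotype control should stay at baseline. That pattern would show that the tested epitopes are intact and accessible in both fusion orders.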